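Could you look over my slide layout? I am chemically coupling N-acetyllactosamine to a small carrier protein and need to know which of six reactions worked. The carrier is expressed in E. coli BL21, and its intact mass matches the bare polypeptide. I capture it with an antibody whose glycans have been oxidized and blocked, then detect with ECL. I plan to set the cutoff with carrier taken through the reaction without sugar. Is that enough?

Yes, that control suits the job. A supposedly galactose-free control becomes doubtful when it carries other glycans. Yeast-made protein with high-mannose glycans can bind ECL strongly enough to lift the cutoff over real positives, although reports are mixed and anyone using such material should check it against buffer. Your carrier's mass shows that it has no glycans, so that concern does not arise.

Go ahead as follows.

1. Print the slides as planned, and include buffer-only spots and replicate wells of the sugar-free reaction.
2. Use an antibody probe to confirm that coupling has not changed capture.
3. Dilute the conjugates in series, and compare them where ECL signal is still increasing with input.
4. Confirm in the usual way that the control reads near buffer, then set the cutoff at its mean plus three standard deviations.
5. Score reactions above that value as successful.

You do not need a mannose probe or an enzymatically prepared negative. If you later want the number of sugars per carrier, measure the conjugates' intact masses.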